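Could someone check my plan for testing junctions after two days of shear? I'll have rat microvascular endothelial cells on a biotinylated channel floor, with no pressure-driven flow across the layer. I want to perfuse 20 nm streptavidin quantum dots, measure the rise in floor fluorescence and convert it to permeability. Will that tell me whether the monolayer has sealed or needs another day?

**Best answer:** A quick verdict from that number could call a sealed monolayer leaky. In this preparation, expect resting dot values about quadruple those of avidin, a smaller molecule, with a diffuse glow that spares nuclei.

Let FITC-avidin answer the junction question. One usable recipe, with no claim to being the best, is 0.09 µM in Ringer's with 1% albumin. Record luminal intensity, then image during brief tracer-free flushes at 2-minute intervals over 20 minutes. Calculate P = (accumulation slope/luminal intensity) × (volume/wall area). Resting deposits should be barely visible, whereas 10 nM platelet-activating factor should bring out lines along the junctions.

Quote any dot result separately as apparent permeability, since it remains open whether dots cross or just stay with the cells. To check, flush with excess biotin, image, lift the cells intact without protease and reimage, subtracting background. Verify that membranes are gone, the coating remains and dots on a cell-free coating survive the treatment. Remaining signal supports crossing without identifying a route.

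Decide on that extra day from avidin's rate and pattern.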